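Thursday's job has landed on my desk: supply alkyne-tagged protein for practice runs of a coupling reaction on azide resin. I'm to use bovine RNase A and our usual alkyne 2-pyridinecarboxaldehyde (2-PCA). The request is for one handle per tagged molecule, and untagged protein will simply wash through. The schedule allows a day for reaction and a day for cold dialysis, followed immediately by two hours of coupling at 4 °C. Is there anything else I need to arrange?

My first thought is whether this reagent really stops at one handle. It doesn't on CjX183-D, a cytochrome without lysines, where something like a quarter to two-thirds of the protein still carries two 2-PCA labels after dialysis. With that protein, or an unfamiliar one, I'd count labels by intact mass spectrometry after cold dialysis and again under the conditions of use, ready to change reagent.

But I'm being given RNase A. On this protein, dialysis clears the extra 2-PCA labels, and dialysis is already in the schedule. Whatever turns out to explain the cytochrome's behavior, it won't alter that.

Will enough handle remain? RNase A reaches roughly 90% labeling with 2-PCAs before dialysis. It loses over half of that in two days at 37 °C, but little over the same period at 4 °C. Once the reaction ends, my sample stays cold and gets used in just over a day. The bare fraction won't couple to the resin, so I needn't separate it beforehand.

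That leaves the ordinary preparation.

1. On Tuesday, I'll bring the RNase A to 50 µM at pH 7.5 and add 100 equivalents of the 2-PCA, which comes to 5 mM.
2. I'll incubate it at 37 °C for 23 hours and chill the dialysis buffer meanwhile.
3. On Wednesday, I'll start 24 hours of dialysis at 4 °C. This is the step I mustn't shorten or replace with a quick spin column, because it takes away the extra labels as well as the free reagent. Losing a little of the wanted label is an acceptable price.
4. On Thursday, I'll recover the protein, put it on ice and hand it over for coupling straight away.

Nothing here calls for a reagent screen or additional measurements. I'll reserve space in the cold room and run it as scheduled.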